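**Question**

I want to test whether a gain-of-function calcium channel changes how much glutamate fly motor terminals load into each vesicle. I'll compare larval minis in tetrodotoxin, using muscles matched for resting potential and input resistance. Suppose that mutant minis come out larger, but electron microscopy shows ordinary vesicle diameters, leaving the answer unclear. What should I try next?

**Best answer**

Passive muscle properties are the usual suspect, but your matching deals with those.

You are inferring content per unit from objects that might hold several units, which makes ordinary ones look overfilled. Light scattering does something similar to gene delivery vectors, reporting clumps as large particles. Your mini could be such a clump of vesicles, falsely suggesting extra loading.

In these mutants, tetrodotoxin and calcium removal eliminate giant events but leave minis enlarged, probably through multivesicular release. So try evoked responses without tetrodotoxin. Bring calcium down separately in each genotype until about 80% of stimuli fail, collect around 100 successes, and compare the first amplitude peaks above failures. Matching peaks would favour grouped release. Pursue loading if the mutant's peak is higher and stays there when calcium is lowered again.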